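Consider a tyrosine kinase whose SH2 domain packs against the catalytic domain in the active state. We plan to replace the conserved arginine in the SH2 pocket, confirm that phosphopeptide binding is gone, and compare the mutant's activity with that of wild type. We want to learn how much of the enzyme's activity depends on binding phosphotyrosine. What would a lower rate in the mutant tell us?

Begin with what produces a rate. At fixed substrate concentrations, a simple bookkeeping model is

v = E × k × B,

where E is the enzyme amount, k is its activity without SH2 ligand, and B is the factor by which ligand binding changes that activity. The value of k includes the effects of activation-loop phosphorylation and any activating SH2 contact. At equal E,

v(mutant)/v(wild type) = [k(mutant)/k(wild type)] × [B(mutant)/B(wild type)].

Blaming a low ratio on binding assumes that the first bracket equals one. Human Fes shows why this needs checking. Its R483M mutation abolishes binding and impairs activity, but also shifts NMR signals on the kinase-activating surface of the isolated, ligand-free SH2 domain. Whether those shifts cost activity is unproven, as is their occurrence in other SH2 domains. For another kinase, the place to start is to separate the two brackets.

1. Look for changes at the contact. Acquire ¹H-¹⁵N HSQC spectra of ¹⁵N-labelled wild-type and mutant SH2 domains in matched, ligand-free conditions, and plot the differences by residue on the active-state interface. Spectra cannot supply k, so rates are needed too.
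2. Purify wild type, the pocket mutant and an interface mutant that retains binding, which shows what a contact defect looks like. Equalise their amounts and activation-loop phosphorylation.
3. Measure initial rates on a short unprimed peptide with no SH2 ligand. This is the essential measurement, because B is now one for every enzyme and the rate ratio gives the first bracket directly.
4. Add a separate, non-substrate SH2-binding phosphopeptide. Each active enzyme's rate with it, divided by its rate without it, gives B for that ligand.

If the first bracket is near one and the ligand stimulates wild type but not the pocket mutant, favour lost binding. If it is clearly below one, suspect a binding-independent defect and move first to another pocket substitution.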